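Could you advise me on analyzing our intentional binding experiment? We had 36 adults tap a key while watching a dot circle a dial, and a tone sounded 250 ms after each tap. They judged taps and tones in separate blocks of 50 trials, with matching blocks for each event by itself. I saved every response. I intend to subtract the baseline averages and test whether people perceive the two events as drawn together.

That subtraction cannot separate binding from occasionally answering about the wrong event, which remains possible in separate blocks. A 4% slip rate times 250 ms gives roughly 10 ms of inward shift per event.

1. Reference all responses to the tap, without trimming.
2. Set normal densities fA and fO from each adult's tap and tone baselines, offsetting tones by 250 ms.
3. Fit (1 − p)fA + p·fO to their tap reports and the reverse to their tone reports, sharing p.
4. Compare individual AICs with null (p = 0) and causal-inference fits before claiming that perception changed.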